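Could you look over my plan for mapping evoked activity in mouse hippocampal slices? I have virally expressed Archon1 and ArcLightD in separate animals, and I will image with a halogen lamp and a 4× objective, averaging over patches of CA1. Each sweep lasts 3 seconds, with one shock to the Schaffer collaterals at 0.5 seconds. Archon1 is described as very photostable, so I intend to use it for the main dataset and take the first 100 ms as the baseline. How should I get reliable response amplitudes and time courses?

Budget for Archon1 losing several percent of its resting signal in every sweep. It may well be dimmer than your ArcLightD preparation and fade about twice as much. Its reputation was earned in single cells under strong red lasers. A halogen lamp excites it weakly, and a CA1 patch includes everything else that fluoresces. Fading autofluorescence is a plausible cause, although an untested one. With only an early baseline, that decline would look like a long hyperpolarization.

1. In every field, record 3-second sweeps without a shock, using exactly the same illumination. This is the most important addition to your plan.
2. On the unfiltered traces, calculate percentage loss as 100 × (F_start − F_end) / F_start. Report resting brightness and absolute loss too, so you can tell whether a large percentage merely reflects a dim slice.
3. Image unlabeled slices through both filter sets to estimate how much light and fading the background contributes.
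4. Calculate the response as (F_stimulated − F_unstimulated) / F_rest. Alternatively, fit an exponential outside the response, subtract it, and divide by F_rest. Population signals decay slowly, so exclude most of a second after the shock for Archon1 and about twice that for ArcLightD.
5. Apply the same correction to a separate unstimulated sweep, which should come out flat. Do not interpret any slow feature that is no larger than what remains.

Then compare the indicators on response size and on drift as separate questions. Archon1 may give you the larger response even while its drift exceeds that response, so it could still be the right choice.

The evidence behind these expectations is thin, and the order could change with excitation wavelength or expression level. Let the unstimulated sweeps from your first few slices settle it before you commit the remaining animals.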